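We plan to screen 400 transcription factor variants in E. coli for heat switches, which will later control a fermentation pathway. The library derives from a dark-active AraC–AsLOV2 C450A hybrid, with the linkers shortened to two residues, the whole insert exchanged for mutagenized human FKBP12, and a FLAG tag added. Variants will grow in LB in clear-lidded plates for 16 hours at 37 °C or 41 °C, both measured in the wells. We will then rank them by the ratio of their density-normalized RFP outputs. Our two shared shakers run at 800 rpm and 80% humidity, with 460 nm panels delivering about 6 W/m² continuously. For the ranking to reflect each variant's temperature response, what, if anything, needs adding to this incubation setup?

The feature that invites concern is the continuous 460 nm illumination, since the library descends from a LOV protein and clear lids admit blue light. A direct light response, however, requires a domain that binds a suitable chromophore. The C450A substitution removes the cysteine needed for the normal photocycle, which alone would not settle the matter, because such domains can still respond through flavin photoreduction. Here the whole insert has been exchanged for FKBP12, so the flavin pocket is gone. Neither AraC, FKBP12, the short linkers nor the FLAG tag absorbs appreciably at 460 nm, and mutagenesis is very unlikely to create a photoreceptor.

Light could still act on the culture, by exciting flavins in LB or bleaching some RFP. Both shakers supply the same illumination, though, and every variant shares the medium and reporter. Such effects should largely cancel in the ratio or shift all ratios together, leaving little reason to expect a changed order.

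Temperature also affects growth, RFP maturation and general expression, so a ratio different from one need not indicate switching. The goal is a ranking, however, and a factor common to the library does not reorder it. Density normalization accounts for differences in cell yield to a first approximation, while variant-specific unfolding or degradation at 41 °C is part of the response being sought.

The remaining possibilities are physical. Illumination could warm the plates, or the cultures could lag behind the shaker settings, but both temperatures are measured in the wells. Evaporation will be somewhat greater at 41 °C, yet lids and 80% humidity limit it, and water loss concentrates cells and their RFP together. Matching the shaking at 800 rpm keeps aeration comparable.

Nothing needs adding to the incubation setup, and the screen should run as planned. It is close to certain that the ancestral light sensitivity is absent, and likely that the ranking will chiefly reflect the variants' temperature responses.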